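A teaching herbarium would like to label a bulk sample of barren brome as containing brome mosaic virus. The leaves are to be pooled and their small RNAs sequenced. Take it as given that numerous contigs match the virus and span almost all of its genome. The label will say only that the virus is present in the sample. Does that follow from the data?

Write the label from the sequencing result. Contigs are built from overlapping reads, so near-complete coverage means that the sample supplied small RNAs from along the whole viral genome. Such calls in grasses survive RT-PCR checking. The reverse inference is what fails: infected plants need not produce contigs, so judging absence or counting infections requires RT-PCR of all pools and then of plants in the positive ones. This label argues only from recovered sequence to presence. It needs no detection limit or count, so record the virus as present.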